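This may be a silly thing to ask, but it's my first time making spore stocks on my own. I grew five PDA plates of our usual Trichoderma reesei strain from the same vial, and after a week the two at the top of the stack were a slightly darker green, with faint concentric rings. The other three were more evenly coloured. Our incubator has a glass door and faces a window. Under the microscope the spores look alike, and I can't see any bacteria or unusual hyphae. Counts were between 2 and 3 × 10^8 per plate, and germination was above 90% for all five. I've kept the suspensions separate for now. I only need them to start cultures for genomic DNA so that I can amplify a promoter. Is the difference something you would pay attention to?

No, that looks like a normal response to light, and I'd happily use any of the five. Light stimulates conidiation in Trichoderma, and day and night cycles produce concentric rings. Your top two plates got the most daylight through the door and shaded the others. The counts, germination and microscopy all point to healthy stocks, and the difference won't affect your promoter sequence.

Pick one suspension and inoculate about 50 mL of potato dextrose broth at roughly 10^6 spores per mL. Shake at 28 to 30 °C and 200 rpm for 24 to 36 hours, then filter, rinse and blot the mycelium dry. Harvest while it's still pale, since young mycelium gives cleaner DNA with less pigment and polysaccharide. Around 100 mg is plenty for an extraction, and if the PCR is reluctant, try a tenfold dilution of the template first.

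For the stocks, you can pool the suspensions or keep them separate. Freeze small aliquots in 20% glycerol at -80 °C, labelled with the strain, date and spore count, and start future plates from those to avoid repeated subculturing.

If you'd like matching plates next time, lay them out in a single layer so they get the same light. It was a sensible thing to notice, and a line in your notebook is all it needs.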